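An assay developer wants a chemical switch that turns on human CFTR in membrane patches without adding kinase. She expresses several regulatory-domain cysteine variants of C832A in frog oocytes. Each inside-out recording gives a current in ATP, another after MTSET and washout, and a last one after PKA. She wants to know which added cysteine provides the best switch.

A patch's leak-subtracted current is the product of channel number, single-channel current and open probability. Dividing two currents from one stable patch cancels channel number but retains every effect of the reagent.

Let b be MTSET's effect on C832A itself and s its effect through the added cysteine. If they act independently,

F = I(after MTSET)/I(ATP alone) = b × s.

Reading F as the switch's strength assumes b = 1. Yet C832A retains native cysteines, and b is roughly two to three, with or without PKA. Identically treated parent patches supply b, giving

s ≈ F(mutant)/F(parent).

A washout-resistant tripling thus gives s near one, which is no evidence of labeling. Responsive sites, with F around ten to twenty, stand severalfold higher. Require a significant excess over the parent.

Next compare qualifying variants by A = I(after MTSET)/I(after subsequent PKA). Both currents contain b, so it roughly cancels.

Avoid MTSES, since 50 µM irreversibly makes b small and the division unreliable. Reports vary between laboratories, so measure these background effects in the oocytes.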